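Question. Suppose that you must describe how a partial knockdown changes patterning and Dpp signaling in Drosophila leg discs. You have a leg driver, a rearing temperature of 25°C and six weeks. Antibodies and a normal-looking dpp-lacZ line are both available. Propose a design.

Model answer. Using the line would add a tracer to a living system that is already impaired. Tracers can interact with the impairment, so matching them across groups guarantees nothing. In yeast, a tagged prion fragment can hide a mutation's effect on aggregate size, possibly by drawing in chaperones. Here the reporter chromosome might instead exaggerate the leg defect, and the RNAi would take all the blame.

That remains a suspicion for legs, but in eye discs dpp-lacZ can enhance a partial knockdown until a stalled furrow never forms, without harming controls. I would therefore collect driver-bearing siblings with neither transgene, reporter only, RNAi only, and both, and score disc and leg morphology without using lacZ. The phenotype and phospho-Mad measurements should come from reporter-free animals. If adding the reporter changes the knockdown's effect, I would treat its chromosome as a modifier.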